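# Expression gradients fitted on the whole brain explain several cortical maps better than gradients fitted on cortex alone

Spatial gene expression gradients explain several maps of the adult human cortex better when samples from outside that target region stay in the fit. This happens in the Allen Human Brain Atlas with partial least squares (PLS), which here finds combinations of genes that covary with sample coordinates. Gradients fitted on the whole brain and then projected onto cortex explain myelination (estimated by the T1/T2 MRI ratio), aerobic glycolysis and the first principal component of expression better than gradients fitted on cortex alone. Clustering them also divides the cortex into territories that match the lobes more closely.

The natural first step is to discard subcortex, brainstem and cerebellum, because their expression differs so much from cortex that they seem bound to swamp the fit. But PLS gene weights depend on which samples are included. Dropping those samples changes the gradients within the cortex itself, and weakens them for these targets.

One possible reason is that cortical gradients are partly segments of brain-wide developmental axes, which differences between structures help PLS to identify. Alternatively, more samples and stronger contrasts in tissue composition may stabilize the weights and favor myelin and metabolic genes. The advice is the same either way, but a better fit does not demonstrate a developmental origin.

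Fit PLS on samples from all structures, with expression as the predictors and the three spatial coordinates as the responses. Three components work. Compute each sample's expression score on each component, and only then restrict to cortex. Interpolate the scores onto the cortical surface, average scores and targets within the same parcels, and regress each target on the three gradients together.

The gain is partial: for the other cortical maps compared, neither fit is clearly better. Fitting on cortex alone remains reasonable when you lack noncortical samples with coordinates. The whole-brain advantage isn't established for other target regions, atlases, species or ages, or for unsupervised methods such as principal component analysis. In those settings, fit both ways with identical processing and the same number of components, and compare how much variance each explains in your target.

For expression-versus-coordinate PLS in the adult human Allen atlas, fit on the whole brain by default, even when every target is cortical, and restrict to cortex only when projecting the scores.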